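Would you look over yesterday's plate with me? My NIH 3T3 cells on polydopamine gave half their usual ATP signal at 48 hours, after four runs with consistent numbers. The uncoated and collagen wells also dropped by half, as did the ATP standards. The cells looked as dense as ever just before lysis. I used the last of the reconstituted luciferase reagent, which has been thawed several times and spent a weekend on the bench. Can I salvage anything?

Yes, you can probably keep the whole comparison. The standards contain no cells and fell by the same amount as every surface, which points to luciferase reagent that lost activity through thawing and its weekend on the bench. The normal cell density fits that, and nothing here suggests a polydopamine problem.

Provided the standards and samples got the same reagent, the loss should cancel when you convert to ATP using yesterday's own curve. I'd check these first:

- The standard curve should still be linear, with your samples inside its range. Half the usual slope is fine.
- Your weakest samples should sit well above the blanks, ideally by tenfold or more, with the usual replicate scatter.
- The calculated ATP per well, and polydopamine as a percentage of the uncoated control, should fall within the range of your four earlier runs.

If those hold, include the run and note the reagent's history. Pool the calculated ATP or normalised values, leaving raw luminescence out of comparisons between runs. If the curve is poor but the signals are well above background, treat the ratios as supporting data and repeat the plate. I wouldn't simply double the readings or borrow an older curve.

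Any lysate you froze before adding luciferase can be reassayed with fresh reagent and standards. Wells that already contain reagent aren't worth rereading, as the signal will have decayed.

Before committing more cells, run a quick standard curve with newly reconstituted reagent, which should restore your usual counts. If it doesn't, check whether the gain, integration time or plate type changed, and make sure the reagent and plate are both at room temperature, since cold slows the reaction.

When you make up the new bottle, freeze it in single-use aliquots, protected from light, at the temperature the kit specifies. Logging the raw counts of one middle standard each run will show you early if the reagent is fading again.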